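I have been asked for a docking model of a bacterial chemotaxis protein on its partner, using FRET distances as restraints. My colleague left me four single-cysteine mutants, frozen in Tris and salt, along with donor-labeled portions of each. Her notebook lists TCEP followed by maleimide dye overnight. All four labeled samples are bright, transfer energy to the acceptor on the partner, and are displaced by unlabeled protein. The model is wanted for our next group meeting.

Normally I would assign each distance to its cysteine, but that assumes the dye is there. Stored cysteines can form dimers that survive TCEP, and overnight maleimide can then label lysines without abolishing binding. I don't know whether these mutants did that, so I'll compare untreated, TCEP-treated and DTT-treated stocks on a nonreducing gel, starting with 10 mM DTT for 30 minutes. If relabeling is needed, I'll desalt confirmed monomer and immediately give it fivefold dye for two hours. No distance enters my model until tryptic peptide mapping puts the dye on cysteine alone.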